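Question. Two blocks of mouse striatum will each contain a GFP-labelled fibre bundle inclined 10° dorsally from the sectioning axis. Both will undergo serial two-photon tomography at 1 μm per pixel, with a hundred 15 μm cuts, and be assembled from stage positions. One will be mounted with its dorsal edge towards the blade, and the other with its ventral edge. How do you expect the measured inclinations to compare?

Model answer. The specimens face opposite ways in a machine that repeats one motion. Any error that accumulates in the machine's direction will add to a real trend in one specimen and subtract from it in the other.

Serial two-photon planes can drift predominantly along one axis, probably because each stroke nudges the block the same way. Consecutive images look aligned even when the total reaches a few hundred microns. Each bundle truly moves about 265 μm across this stack, so a drift of 200 μm would give roughly 17° in one block and 2.5° in the other. Identical anatomy could thus appear quite different, although the actual gap depends on the instrument.

To remove this false tilt, embed both blocks with spherical fluorescent beads about 90 μm in diameter, at a few hundred per plane. A bead appears in several sections and cannot itself lean. Locate its centre in each, and estimate all the plane offsets together from the matched centres, anchoring one plane. With y as the dorsoventral axis, calculate inclination as arctan[(Δy − Δd)/Δz], where Δd is the change in y offset over depth Δz. Both bundles should then measure about 10°.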